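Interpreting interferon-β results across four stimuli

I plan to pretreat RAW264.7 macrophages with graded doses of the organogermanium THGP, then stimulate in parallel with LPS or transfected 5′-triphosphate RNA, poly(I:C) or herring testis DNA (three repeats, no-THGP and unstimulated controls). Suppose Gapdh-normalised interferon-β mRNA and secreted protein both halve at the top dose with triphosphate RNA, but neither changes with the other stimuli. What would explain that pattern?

The telling detail is that three responses survive the same top dose. If THGP were killing cells or slowing growth enough to halve interferon output, secretion would fall with those stimuli too. Having fewer cells also would not halve Gapdh-normalised mRNA, so general toxicity does not explain this.

Intact poly(I:C) and DNA responses likewise argue against poor transfection. All four stimuli converge on TBK1 and IRF3, and poly(I:C), sensed mainly by MDA5, also shares MAVS with RIG-I. The pattern therefore points to THGP selectively inhibiting RIG-I sensing upstream of MAVS, most simply by hindering its recognition of 5′-triphosphate RNA.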